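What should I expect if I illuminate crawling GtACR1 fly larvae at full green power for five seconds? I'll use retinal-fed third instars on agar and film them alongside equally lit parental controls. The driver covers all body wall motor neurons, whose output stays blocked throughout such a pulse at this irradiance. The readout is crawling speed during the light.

Larvae can pause when startled by light, but your illuminated controls will show how much of that to allow for.

Relying on a single, maximal intervention can mislead when the response passes through a network, because the outcome needn't track the strength of the input. In the mushroom body, for example, a silencing effect on learning can be present in dim light and missing in bright light, for unknown reasons.

For your effect to go missing, though, either the cells would have to keep signalling at that brightness or the behavior would have to survive without them. You specify that their output is blocked at this very irradiance, and motor neurons are the final route to the muscles. Nothing upstream can bypass them to produce crawling.

Expect the experimental larvae to relax and stop, while controls remain able to crawl and turn. Go ahead at full power, and compare speeds over the five seconds as planned.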